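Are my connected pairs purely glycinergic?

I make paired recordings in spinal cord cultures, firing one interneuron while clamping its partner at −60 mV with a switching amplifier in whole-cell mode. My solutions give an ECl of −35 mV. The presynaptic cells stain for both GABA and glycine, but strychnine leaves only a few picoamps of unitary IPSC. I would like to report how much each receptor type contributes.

Best answer: That small remainder could conceal considerable conductance. Despite dialysis, the two IPSCs may reverse 10–15 mV apart and as far as about 30 mV below your calculated ECl, leaving GABA almost no driving force.

For each pair, collect responses from −105 to +15 mV before and during strychnine, confirming that gabazine removes the remainder. Subtract at matched corrected voltages to get the glycine curve, then compare both current-voltage slopes at −60 mV. Not every lab sees this separation, so check where your own curves cross zero.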